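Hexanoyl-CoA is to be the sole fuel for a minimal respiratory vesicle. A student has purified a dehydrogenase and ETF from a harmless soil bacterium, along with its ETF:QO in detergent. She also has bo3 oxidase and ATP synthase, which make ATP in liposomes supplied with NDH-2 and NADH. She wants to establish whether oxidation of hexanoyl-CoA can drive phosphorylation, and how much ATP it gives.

Most people would first add ETF:QO to the working vesicles, because it attaches to membranes unaided. Following the energy shows why that can fail.

Electrons travel from substrate through dehydrogenase, ETF, ETF:QO and quinone to the oxidase. Oxygen uptake requires only this path. ATP also requires the translocated protons to return through the synthase. At steady state:

ATP rate = (proton translocation rate − leak rate) / protons per ATP.

ATP can therefore vanish while respiration continues. Late addition of ETF:QO can have this effect, with impairment beginning near 0.5 µM, although NDH-2 works at 1 µM. Leak is the probable explanation, but its source is unproven and the threshold may vary. It follows that ETF:QO should be present before detergent removal seals the membrane.

Begin with 100 nm DOPC/DOPG/DOPE/cardiolipin liposomes (60:20:10:10 by weight) carrying 15 nmol ubiquinone-10 per mg, in 10 mM HEPES pH 7.8 with 50 mM KCl. Loosen 400 µL of a 10 mg/mL suspension with 0.5% sodium cholate for 10 minutes on ice. Introduce 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO successively, and incubate in 500 µL for 15 minutes at 4 °C. Desalt in the cold, centrifuge at 100,000 × g for one hour, and resuspend in 200 µL.

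Each term then gets its own test. For leak, compare NADH-driven ATP with that of vesicles lacking ETF:QO. For the electron flow that drives pumping, measure hexanoyl-CoA-dependent oxygen uptake. For ATP, combine 3 mg/mL lipid, 2 mM ADP, 10 mM phosphate, 12.5 mM magnesium chloride and about 4 µM each of ETF and dehydrogenase at 32 °C. Add 5 mM substrate and count only what gramicidin eliminates.

The substrate must be this concentrated because yields may be only about a hundredth of the theoretical maximum. The equation also shows why a sluggish dehydrogenase can give nothing in sound vesicles, so verify its turnover.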